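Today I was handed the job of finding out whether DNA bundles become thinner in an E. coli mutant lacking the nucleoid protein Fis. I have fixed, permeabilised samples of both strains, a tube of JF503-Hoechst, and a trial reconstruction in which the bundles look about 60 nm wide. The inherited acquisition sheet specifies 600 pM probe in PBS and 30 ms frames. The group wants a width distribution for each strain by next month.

The PBS on that sheet stands out. At these widths, localisation error inflates my measurements, and this probe is brighter in Tris with cysteamine (MEA), enough to trim that error by roughly a third. I don't need a thiol for blinking, but I needn't fear it either, because binding times barely change. I'll image both strains in fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted last to pH 8.0. First I'll compare photons, unmerged precision and event durations against PBS on the same cells.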